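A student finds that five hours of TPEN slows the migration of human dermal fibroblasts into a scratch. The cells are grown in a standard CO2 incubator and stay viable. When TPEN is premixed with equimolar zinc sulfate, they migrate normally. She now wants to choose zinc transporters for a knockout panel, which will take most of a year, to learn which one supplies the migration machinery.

**Question 1. Do these data justify restricting the panel to zinc transporters?**

No. TPEN's log stability constants are 15.6 for Zn(II), 16.8 for Cu(I) and 20.6 for Cu(II). Oxygen converts TPEN-bound Cu(I) to Cu(II), trapping it and drawing more away from even tight ligands. This chemistry is established in buffer and should be assumed possible in an incubator. Zinc leaves TPEN slowly and competes with copper, so premixing prevents copper capture too. Migration would recover whichever metal it needed.

**Question 2. What should she do before choosing genes?**

She should test copper directly with PSP-2, which enters cells and binds Cu(I) selectively. Bathocuproine disulfonate stays outside cells and is no substitute.

First, she should choose doses in a viability pilot that includes the copper-loaded complex. For fibroblasts, 10 µM PSP-2 for five hours is a reasonable start and should remove roughly half the copper while sparing zinc, iron and manganese.

Next comes the essential experiment, with vehicle, TPEN, PSP-2 and PSP-2 preloaded with equimolar Cu(I) run together. Spare wells can take extra doses or zinc-loaded TPEN, which shows only whether empty chelator is required.

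Finally, if she has enough cells, she should check which metals fell by inductively coupled plasma mass spectrometry.

**Question 3. How should the outcome shape the panel?**

If PSP-2 slows migration and its copper-loaded form does not, copper is implicated and copper-handling genes belong in the panel. Zinc is not excluded, but the TPEN effect cannot be assigned to it.

If only TPEN works despite confirmed copper depletion by PSP-2, zinc becomes more plausible. TPEN can also remove manganese and iron, so she should seek support from zinc imaging or a few transporter knockdowns before committing the year.

If the loaded chelators still slow migration, she should investigate effects unrelated to metal removal first.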